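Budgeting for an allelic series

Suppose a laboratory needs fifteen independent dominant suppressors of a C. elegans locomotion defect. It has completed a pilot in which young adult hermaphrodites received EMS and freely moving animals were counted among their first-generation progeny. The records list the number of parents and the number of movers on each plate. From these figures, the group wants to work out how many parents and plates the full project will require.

Scaling up from the movers would probably leave the project far short. EMS lesions can persist through several divisions before becoming mutations. Offspring of treated adults can thus look suppressed yet transmit nothing, apparently because they are mosaics.

Repeat the pilot with synchronized L2 parents, whose germ cells will divide repeatedly before making gametes. Wild-type larvae reach this stage about 16–24 hours after arrested L1s are fed at 20°C, but slow strains must be timed directly. Sibling clusters generally amount to a handful of animals and are little reason to delay exposure.

Use many plates, search throughout the brood, and examine the F2 of several movers per positive plate. Credit each plate with at most one heritable line. The yield is the number of these lines divided by the number of treated parents, and the parents required equal 15 divided by that yield.

Allow a generous margin, because small counts give imprecise yields. Support for avoiding adults is clear, whereas the superiority of L2 over L1 or L3 is tentative.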